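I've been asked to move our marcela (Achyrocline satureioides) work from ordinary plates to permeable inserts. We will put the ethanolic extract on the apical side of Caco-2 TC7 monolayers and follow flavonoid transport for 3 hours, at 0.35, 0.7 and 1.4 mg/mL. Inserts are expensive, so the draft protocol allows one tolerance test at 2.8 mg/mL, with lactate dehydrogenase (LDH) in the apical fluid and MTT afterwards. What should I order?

I need more inserts than the draft allows. With this extract on TC7 cells, a high dose can read like untreated medium while a quarter or an eighth of it releases as much LDH as mild detergent. My transport doses could sit right there, and I could mistake passage through damaged cells for absorption. MTT stays high in leaking cultures at 3 hours, so it cannot reassure me.

I'll budget for seven twofold doses, 0.044–2.8 mg/mL, plus medium, vehicle and lysis controls, all replicated. I'll dilute in the stock solvent and add equal volumes to phenol red-free medium. At 3 hours, percentage release is 100 × (treated − vehicle) / (lysis − vehicle).

Two checks need no inserts. I'll mix each dilution, and vehicle, with equal portions of lysate, and change to dye exclusion if extract depresses the signal. I'll also estimate precipitation from cell-free readings at 370 nm before and after a 4-minute gentle spin.

Working upward, the first dose over 10% rules out itself and everything higher. If that is the lowest, I'll dilute further. Transport gets only tested doses below that point, with LDH measured on those inserts too.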